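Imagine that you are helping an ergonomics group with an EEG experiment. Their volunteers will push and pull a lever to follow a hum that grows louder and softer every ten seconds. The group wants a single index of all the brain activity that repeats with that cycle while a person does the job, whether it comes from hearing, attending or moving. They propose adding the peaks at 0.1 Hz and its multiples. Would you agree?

You should. Adding harmonics becomes a problem when you want to isolate the slow response to a sound, since continuous rating can contribute harmonic peaks of its own. But look at what this group is asking for. They want everything that repeats during tracking, so whatever brain activity the task contributes is part of their quantity, and so are any brief responses on each cycle. Take the amplitude at the fundamental and at each harmonic, subtract the neighboring background from each, and add them up as proposed.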